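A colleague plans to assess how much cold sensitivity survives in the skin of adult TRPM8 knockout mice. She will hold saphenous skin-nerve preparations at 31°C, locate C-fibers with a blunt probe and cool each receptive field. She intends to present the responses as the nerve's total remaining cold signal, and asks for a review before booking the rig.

Such data arise in two stages: the probe selects the fibers, and cooling tests only those selected. In this knockout, that procedure can miss a rapidly adapting class that starts firing near 32°C and gives about triple the ordinary spike count, even though it is mechanosensitive. Her bath may adapt these fibers beforehand, or they may be so scarce that probing passes them by.

She should work at 33–35°C and search each filament twice, once with the probe and once by moving ice slowly just above the corium without contact. Wherever firing is immediate and brisk, she should isolate the spot with a ring, confirm a single unit and cool it to about 7°C over 60 seconds. Each strong, adapting unit needs ramps from both 34°C and 30°C, in counterbalanced order. If the cooler start abolishes the strong response, any prevalence sample taken there must be repeated.

I recommend proceeding with this check added, calculating prevalence from probed units alone and trying both searches in every genotype if ice uncovers extra fibers.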